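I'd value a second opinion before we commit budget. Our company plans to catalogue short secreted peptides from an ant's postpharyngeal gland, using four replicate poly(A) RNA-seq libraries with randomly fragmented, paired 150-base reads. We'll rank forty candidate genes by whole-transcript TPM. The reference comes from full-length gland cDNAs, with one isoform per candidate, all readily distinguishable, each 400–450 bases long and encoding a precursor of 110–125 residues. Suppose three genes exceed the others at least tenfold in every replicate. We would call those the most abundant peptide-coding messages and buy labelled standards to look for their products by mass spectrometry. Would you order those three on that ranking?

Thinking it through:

My first concern is that these transcripts are barely longer than the library fragments. TPM divides by effective length, roughly transcript length minus fragment length, which becomes sensitive to small differences in this range. With 250-base inserts, your shortest and longest candidates have about 150 and 200 possible start positions, a ratio of 1.3. Even with 350-base inserts the ratio is only about two, and the software is trying to correct for that difference. Size selection could undercount all forty relative to long messages, but you are comparing them with one another, so most of that loss cancels.

Next I would ask whether reads could be credited to the wrong gene. Short peptide genes often come in similar families with poorly annotated ends. Your reference, though, consists of full-length gland cDNAs with one readily distinguishable isoform each, so neither ambiguous mapping nor incorrect lengths should contribute much.

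That leaves biases that repeat in every library, which replication cannot expose. Base composition, priming and poly(A) capture could plausibly shift a candidate two or threefold. That would shuffle close neighbours, but it would take unusually extreme sequences to manufacture a tenfold lead for three genes over all the rest. Counting noise should be negligible for abundant messages at ordinary depth.

Finally, abundant message does not guarantee abundant peptide, but you are making a claim about messages and using mass spectrometry to test for products, which is the right division. Precursors of 110 to 125 residues will lose a signal peptide and may be cleaved further, so the standards should match the expected mature peptides, or their digestion fragments if you digest.

Yes, I would order those three. I am fairly confident that a consistent tenfold margin identifies the most abundant messages among your forty candidates.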